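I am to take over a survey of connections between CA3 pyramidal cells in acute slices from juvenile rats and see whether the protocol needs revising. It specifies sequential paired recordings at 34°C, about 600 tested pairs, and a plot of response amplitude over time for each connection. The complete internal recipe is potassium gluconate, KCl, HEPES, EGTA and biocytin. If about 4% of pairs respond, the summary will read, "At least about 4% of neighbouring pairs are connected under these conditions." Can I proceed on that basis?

The thing that would make me stop a survey like this is ATP and GTP in the pipettes. In acute rat CA3 slices, they cause paired recordings to miss most connections between pyramidal cells, so that fewer than 1% of pairs look connected. Someone who took that figure at face value could wrongly describe the circuit as sparse or blame the slicing.

This recipe contains neither nucleotide, so the remedy is already in place. The age of the rats, the temperature and the sequential recordings also match the conditions in which it works. My job is therefore to carry out the protocol.

First, I will make the internal solution exactly as listed. It needs no extra ions to make up for the absent Mg-ATP and Na2-GTP.

Second, I will hold the bath at 34°C, patch each pair, fire the presynaptic cell, and look for a short-latency excitatory response in the averaged trace of its partner. Every adequately tested pair goes into the log, whether or not it responds.

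Third, I will keep making the amplitude plots. Responses can gradually run down in a solution without nucleotides, and those plots already let me see it.

Fourth, I will complete the planned 600 pairs. At roughly 4%, I would expect around two dozen connections, so the sample is on the right scale. I have no need for a second arm with standard solution, because I am not trying to diagnose a surprisingly low rate in an unfamiliar preparation.

Fifth, I will divide connected pairs by tested pairs and publish the recipe alongside the result. Leaving out the nucleotides appears not to bring every connection back, but the words "at least" already allow for that. I have no reason to multiply the rate by anything.

The protocol and the wording of the summary both stand, and I will start recording as scheduled.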